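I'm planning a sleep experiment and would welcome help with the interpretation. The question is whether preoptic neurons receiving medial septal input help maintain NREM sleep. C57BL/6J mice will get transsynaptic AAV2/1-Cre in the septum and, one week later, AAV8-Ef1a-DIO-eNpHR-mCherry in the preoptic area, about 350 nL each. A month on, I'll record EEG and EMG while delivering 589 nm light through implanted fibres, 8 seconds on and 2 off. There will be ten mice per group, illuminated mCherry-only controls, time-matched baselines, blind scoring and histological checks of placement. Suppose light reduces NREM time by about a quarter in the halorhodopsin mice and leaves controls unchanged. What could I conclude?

You could conclude that activity in the preoptic neurons labelled from the septum helps sustain normal amounts of NREM sleep. Shorter NREM bouts during illumination would point specifically to maintenance, while fewer bouts would point to initiation.

The unchanged mCherry controls make light, heating and surgery poor explanations, and the matched baselines account for time of day. Could halorhodopsin expressed without Cre be silencing unrelated neighbours? Double-floxed inverted vectors can leak, but usually only faintly or in scattered cells. Halorhodopsin moves just one chloride ion per photocycle and needs abundant membrane expression to suppress firing. Trace expression is therefore very unlikely to remove a quarter of NREM sleep, and you can reasonably assign the effect to the Cre-expressing population.

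In writing it up, define that population by its labelling, since AAV1 marks postsynaptic targets and can also reach some cells projecting back to the injection site. The result supports your hypothesis, with inhibition of these neurons reducing NREM time by about 25%.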